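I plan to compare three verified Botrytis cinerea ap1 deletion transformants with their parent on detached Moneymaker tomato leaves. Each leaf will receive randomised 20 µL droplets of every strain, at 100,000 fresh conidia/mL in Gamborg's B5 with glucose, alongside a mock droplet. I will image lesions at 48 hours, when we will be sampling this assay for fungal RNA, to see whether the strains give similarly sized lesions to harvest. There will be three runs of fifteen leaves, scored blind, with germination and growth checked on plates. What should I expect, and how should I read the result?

The tempting prediction is smaller lesions, because Ap1 controls antioxidant genes and the leaf mounts an oxidative burst. But Botrytis benefits from host cell death and has overlapping defences against oxidants, so sensitivity to peroxide on a plate need not translate into weakness on a leaf. My droplets also make infection easy. Each holds about 2,000 conidia with sugar and salts, so the germlings hardly depend on the host at first. A few spores in water might expose a defect that this inoculum would carry them past.

Time matters in a similar way. At 48 hours, much of each lesion will probably still reflect the footprint of a 20 µL droplet, with outward spread only beginning. Several days later, a difference in expansion could emerge, although lesions might also merge. There is therefore a risk that equal sizes conceal a virulence defect. That would matter if I were claiming Ap1 is dispensable, but I only need to know what I will be harvesting under these conditions. Changing the dose or timing would tell me about a different assay.

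Leaf variation should not mislead me, since every leaf carries every strain in randomised positions. Three transformants guard against an incidental mutation, the plates will reveal poor germination or growth, and the mock will show any injury from the medium. Blind scoring of 45 leaves should resolve a difference large enough to affect sampling.

I expect, with moderate confidence, lesions close to the parent's size, and I will run the assay as planned. I will read the within-leaf differences and their confidence intervals across the three runs. A narrow interval near zero means similarly sized lesions for RNA, without establishing equal fungal biomass or later virulence. A reduction shared by all three transformants means expression differences could partly reflect infection stage, while one outlier points to that transformant.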